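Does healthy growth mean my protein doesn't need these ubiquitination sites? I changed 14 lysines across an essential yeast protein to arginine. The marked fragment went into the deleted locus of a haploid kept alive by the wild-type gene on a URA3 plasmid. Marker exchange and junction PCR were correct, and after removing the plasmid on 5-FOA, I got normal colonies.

Calling all 14 lysines dispensable now could clear sites that are no longer mutated. During integration, the covering plasmid offered a wild-type template that could restore codons while leaving marker and junctions correct. Selection on 5-FOA would then favor any restored function.

Sequence the whole gene from final colonies of several independent transformants, and treat reverted sites as untested. If reversion keeps happening, shuffle in the complete allele with its native promoter on a centromeric plasmid, sequence it again afterward, and compare against wild type on the same vector.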